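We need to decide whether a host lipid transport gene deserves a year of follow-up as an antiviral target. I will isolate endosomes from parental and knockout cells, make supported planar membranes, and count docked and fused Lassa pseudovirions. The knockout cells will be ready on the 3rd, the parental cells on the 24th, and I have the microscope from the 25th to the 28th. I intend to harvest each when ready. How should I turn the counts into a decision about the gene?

Change the harvest dates first. Your knockout endosomes would wait over three weeks, and the natural response would be to put them at −80 °C. Frozen endosomes can yield defective membranes that bind pseudovirions normally yet fail to fuse with them. That is exactly the phenotype you hope to see, so you could spend a year pursuing freezer damage.

Harvest both lines together on the 24th, keep the endosomes at 4 °C, and tell everyone involved not to freeze them. Refrigeration gives you about two weeks, at a cost of roughly a quarter of the fusion activity. That estimate is thinly supported and may differ in your cells, so do not adjust counts with it.

Check smoothness and fused/docked efficiency for both lines at the outset and in every session, collecting more particles if efficiency slips. Calculate the effect as 1 − (knockout efficiency / parental efficiency) within each day. Pursue the gene if the reduction recurs across independent paired isolations with smooth membranes and healthy parental fusion.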